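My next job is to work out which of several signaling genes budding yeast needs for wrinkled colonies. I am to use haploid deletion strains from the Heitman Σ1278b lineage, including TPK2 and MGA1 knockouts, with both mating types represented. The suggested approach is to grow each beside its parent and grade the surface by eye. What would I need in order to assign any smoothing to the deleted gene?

A wrinkling score arises from the deletion acting together with everything the parent already carries. In this lineage's haploids, losing RIM15 does little alone, yet it magnifies the weak or undetectable smoothing from a TPK2 or MGA1 deletion. The usual MATα parent, MLY40α, has a premature RIM15 stop, so a nearly normal control can conceal half of a double mutant.

I will first sequence RIM15 across position 1216 in each parent and knockout. Where both read G, the parental comparison stands. Where either reads T, I need parent and knockout with and without intact RIM15. All four must be haploids of one mating type, because MATα colonies wrinkle less than MATa colonies here regardless of RIM15.

I will grow them together on yeast extract and peptone agar with 0.5% glucose and score on day six. The interaction isn't established for my other genes, so they get this test too. An unchanged defect keeps its original interpretation. If intact RIM15 shrinks it, I will report an interaction and take the smaller defect as the gene's own.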